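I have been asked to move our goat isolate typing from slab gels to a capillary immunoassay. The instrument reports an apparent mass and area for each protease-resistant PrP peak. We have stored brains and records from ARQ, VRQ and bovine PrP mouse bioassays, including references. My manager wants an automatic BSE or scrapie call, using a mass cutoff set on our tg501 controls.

Better sizing will not help if the mouse really made the other fragment. BSE can be uniformly 19K in tg501 yet sometimes 21K in tgShpIX, despite identical PrP. Scrapie can also emerge as 19K. My cutoff should therefore only label individual brains as 19K-type, 21K-type or mixed, against references from their own line.

The isolate call needs the animal records. For lines given the same homogenate, I will calculate the proportion positive, ignoring negatives lost before day 100. I will weight it by the positives' mean survival, using 1.00 under 200 days, 0.83 in the 200s, 0.67 in the 300s, 0.50 in the 400s, 0.33 in the 500s and 0.17 beyond.

The software should flag BSE when VRQ falls below both ARQ and bovine PrP, then check for a dominant diglycosylated peak in bovine PrP brains. It may print "excluded" only when ranking and peaks both indicate scrapie. Contradictions or poor transmission throughout must print "inconclusive".

The supporting evidence is limited and comes from conventional blots, so I will first run our references on both platforms.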